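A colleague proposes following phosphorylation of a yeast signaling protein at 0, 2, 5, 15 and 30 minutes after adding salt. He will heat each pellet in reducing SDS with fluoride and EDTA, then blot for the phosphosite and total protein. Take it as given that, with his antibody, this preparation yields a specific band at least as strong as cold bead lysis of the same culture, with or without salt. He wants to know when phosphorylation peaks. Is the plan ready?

The plan is sound. Heating yeast in SDS can wipe out certain phospho-specific signals, Cdc34 phosphoserine 97 among them, which is why a blank from an unfamiliar site deserves a comparison with unheated bead lysis. Here, the specific band is already at least as strong with hot SDS, so changing extraction would gain him nothing. Hot SDS also denatures phosphatases promptly, a real advantage when samples are only minutes apart and native lysates could go on changing.

His effort belongs in consistent timing. He should take the zero sample just before adding salt, keep the delay between sampling and heating short and identical, and run each complete series on one gel with equal loads. Using unsaturated images, he should subtract background and divide each phospho-signal by the corresponding total signal for that protein. Repeating the series with independent cultures will show whether the highest ratio reliably falls at the same sampled time.

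He should proceed with the hot SDS time course as written.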